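Gas chromatography with mass spectrometry is used to check herbal extracts against pesticide limits. Some residues respond much more weakly in extract than in solvent, possibly because the extract interacts with a protective additive. Repeat injections can agree closely and all be low.

A dye test for cadmium-binding proteins looks for the color of dye stripped of its cadmium. Proteins also attach to that dye and disguise its color, so adding protein is likely to make matters worse. Both methods fail because the sample changes how the signal is produced.

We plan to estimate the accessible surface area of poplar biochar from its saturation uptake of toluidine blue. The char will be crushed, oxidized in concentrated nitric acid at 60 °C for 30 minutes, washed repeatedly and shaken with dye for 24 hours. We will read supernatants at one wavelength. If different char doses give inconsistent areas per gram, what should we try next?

Changing the dose also changes how much foreign material can enter the cuvette, and such material can make a target read low.

| Role | Pesticide test | Cadmium test | Biochar test |
|---|---|---|---|
| Target | Residue | Freed dye | Unadsorbed dye |
| Interferent | Extract constituents | Protein | Leached fragments |
| False verdict | Lot passes | No binding | Probably too much area |

Detergent relieves the protein problem, but no equivalent is established for biochar. After nitric oxidation, even washed char can shed fragments that apparently bind dye and displace its band about 35 nm to longer wavelengths. Neither a char-only blank nor reading at the new peak repairs this.

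Set aside the uptake percentages and areas, and collect full spectra at every dose. Compare each supernatant, minus its matching dye-free leachate, with dye alone. Then add known dye to solid-free leachate, which should expose any interference without the solid present. If the band shifts, report that this assay cannot quantify uptake, and derive no area from it.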